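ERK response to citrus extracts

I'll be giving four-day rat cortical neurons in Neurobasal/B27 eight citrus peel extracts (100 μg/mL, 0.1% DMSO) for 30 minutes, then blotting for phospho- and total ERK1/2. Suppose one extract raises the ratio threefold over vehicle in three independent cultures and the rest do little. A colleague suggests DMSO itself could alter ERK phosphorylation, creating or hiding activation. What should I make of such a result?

You should take it as good evidence that this extract increases ERK1/2 phosphorylation in your cortical cultures at 100 μg/mL after 30 minutes, and that it is the one to pursue.

DMSO doesn't explain the result. The vehicle wells and all eight extracts contain the same 0.1%, so any solvent effect is already in the baseline you divide by. That concentration is also generally well tolerated by neurons over so short an exposure. To hide activation, it would have to push ERK phosphorylation near its ceiling or largely block the pathway, and a threefold rise shows that the cells have room to respond. The seven extracts that do little provide further evidence that neither solvent nor handling produces the increase.

Normalising to total ERK accounts for differences in loading and ERK abundance, and three independent cultures show that the response is reproducible. Report the other extracts as having little effect at this dose and time, and move on to a dose response and fractionation of the active one.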